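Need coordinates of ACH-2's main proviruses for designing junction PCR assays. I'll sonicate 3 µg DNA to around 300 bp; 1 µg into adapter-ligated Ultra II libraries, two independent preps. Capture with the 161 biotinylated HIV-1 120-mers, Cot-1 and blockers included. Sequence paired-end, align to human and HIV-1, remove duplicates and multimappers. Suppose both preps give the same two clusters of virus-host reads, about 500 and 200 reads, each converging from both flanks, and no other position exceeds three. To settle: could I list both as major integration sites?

Let's imagine the junction PCRs fail and work backwards. Both preps used the same ligation chemistry, so we could suspect that it joined unrelated viral and human fragments. Such chimeras do form, and capture would enrich them. But sonication scatters the human ends across three billion bases, and duplicate removal collapses each accident to one observation. To fool us, hundreds of separate accidents would have to hit one spot, from both flanks, in both preps. Our background never exceeds three reads, roughly seventyfold below the smaller cluster, so ligation cannot plausibly explain either.

Mismapping could repeat across preps, perhaps splitting one provirus between similar loci. However, we have removed multimappers, and each site has support from both sides, so that is unlikely too. As we extract the coordinates, we should see the human sequence joining the outer LTR ends, usually with HIV's five-base target duplication.

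So yes, we can list both as major integration sites in this ACH-2 stock. We take the exact breakpoints and orientations from split reads, state the genome build, and pair a unique flanking primer with an outward-facing LTR primer for each junction. The 500:200 ratio is only a rough guide to abundance, since capture and mapping efficiencies differ between sites.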